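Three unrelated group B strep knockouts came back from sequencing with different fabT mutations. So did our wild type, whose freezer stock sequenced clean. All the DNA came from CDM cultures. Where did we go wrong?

Most likely, growth in CDM selected the mutations, which can happen within one to three overnight cultures. FabT represses fatty acid synthesis, and CDM usually supplies no fatty acids, which may be why the mutants take over. Different alleles in four cultures, including a wild type with a clean stock, point to independent selection after the strains left the freezer.

Your knockout stocks may well be fine, unless they passed through CDM before freezing. Streak each on Todd Hewitt or blood agar, then Sanger sequence fabT from a sweep and a few colonies. Look for double peaks or overlapping traces, though variants below about 15 to 20% can be missed. If a stock is mixed, refreeze a verified colony. If it is entirely mutant, go back to an earlier isolate or rebuild the knockout in rich medium.

From now on, grow cultures for DNA and stocks in Todd Hewitt. For CDM experiments, start each replicate from a separate fresh colony, wash the rich preculture, and keep the generations in CDM to a minimum, with no overnight adaptation. If you need longer growth, passage and sequence wild-type controls alongside. About 0.1% Tween 80 as an oleate source is an unproven remedy, so check fabT after parallel passages with and without it. The supplement changes membrane composition, so give it to every strain.

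Repeat any key phenotypes measured from those CDM cultures, since fabT mutations can affect growth and antimicrobial sensitivity. Selection can also occur during an assay, so freeze inoculum and endpoint pellets from each run and check fabT in both.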